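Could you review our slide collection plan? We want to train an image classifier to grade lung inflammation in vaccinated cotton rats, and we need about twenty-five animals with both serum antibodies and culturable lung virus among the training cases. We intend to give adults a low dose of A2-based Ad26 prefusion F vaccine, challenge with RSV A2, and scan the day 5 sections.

That plan would leave your key training class nearly empty, because A2 is almost never culturable from these animals' lungs once they seroconvert. Tenfold more virus will not fill it and tends to add background alveolitis to your slides.

Inject 2×10⁵ vaccine particles intramuscularly, once. Test sera at week 7, then challenge intranasally with 10⁵ pfu of RSV B Wash 18537, controls included. Label day 5 sections by serology and plaque assay. Around half should qualify, versus a fifth at 6×10⁵ particles, so budget for fifty to sixty vaccinees at the lower dose.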